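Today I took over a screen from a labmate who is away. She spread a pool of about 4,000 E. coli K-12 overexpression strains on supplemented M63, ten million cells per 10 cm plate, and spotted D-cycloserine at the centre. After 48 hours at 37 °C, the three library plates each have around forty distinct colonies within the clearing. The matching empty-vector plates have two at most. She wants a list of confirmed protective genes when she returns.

My first question is whether the plates are ready. They would not be if the drug were a sulfonamide, since resistant cells can then stay partly inhibited and take about a week to show, long after the lawn looks complete. This is D-cycloserine, which acts on cell wall synthesis. For drugs outside the sulfonamides, 48 hours generally suffices on this medium, and I have plenty of colonies already. I'll score today in the usual way.

First, I'll photograph every plate and record the drug amount, medium and incubation time.

Second, I'll check coverage. Cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). Ten million divided by 4,000 is 2,500. The band just inside the edge is roughly 200 mm² out of about 7,850 mm², so an average strain had around 60 cells there. That is enough.

Third, I'll compare with the controls, which were incubated equally long. Their occasional colonies represent background, such as spontaneous mutation or fading inhibition. The library plates are far above that level.

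Fourth, I'll pick up to about 48 separate zone colonies per plate, which here means all of them, and sequence their inserts. I'll call a gene only if at least two colonies carry it, because a single colony could owe its survival to an unrelated mutation.

Fifth, I'll mix each candidate 1:500 with the empty-vector parent, repeat the assay for the same 48 hours, and identify four colonies from inside the zone. Such a rare strain is very unlikely to turn up three or four times by chance, so I'll count that as confirmation.

Finally, I'll give her the confirmed genes with their colony counts and retest outcomes. I'll note that very small effects and strains poorly represented in the pool could have been missed.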